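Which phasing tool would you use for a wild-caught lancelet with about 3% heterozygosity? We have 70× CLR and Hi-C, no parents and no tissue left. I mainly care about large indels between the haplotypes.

I'd use Canu to separate the haplotypes, since at 3% they largely assemble apart, keeping large indels intact.

1. Run it with corOutCoverage=200 and "batOptions=-dg 3 -db 3 -dr 1 -ca 500 -cp 50", expecting nearly twice the haploid size.
2. Polish everything together with Arrow, then split with purge_dups, keeping both sets.
3. Align the sets with minimap2 (asm20), call indels with SVIM-asm, and confirm them with reads and Sniffles2.
4. For chromosome-scale phase, run HapCUT2 with CLR and Hi-C mapped to the scaffolded primary set, then assign contigs by their alleles.

FALCON-Unzip is my fallback if Canu fragments badly. Call indels before any FALCON-Phase step, because it can discard haplotig ends that don't align to the primary. If mincing loses much sequence, edit its placement script to keep each haplotig's full length, and compare haplotypes using the unzip-style output.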